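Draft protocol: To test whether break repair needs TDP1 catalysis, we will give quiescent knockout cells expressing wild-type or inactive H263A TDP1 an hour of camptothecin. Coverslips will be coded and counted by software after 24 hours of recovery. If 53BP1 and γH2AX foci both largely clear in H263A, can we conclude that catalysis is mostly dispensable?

Comments: Scorer bias would be the common objection, but coding and automation deal with it. What remains is that one omission could silence both readouts, and sources that omit the same things agree however much they miss. Feed invoices and farmer interviews, for instance, can give identical undercounts of antimicrobial use because both leave out veterinarians' direct sales.

Here both markers omit any break that isn't signalled, so you could dismiss an activity that the cells need. H263A can lose its foci while remaining more broken than a mutant that keeps them, although the evidence is narrow and the cause unconfirmed. Repair must be shown physically.

1. Add empty vector, since inactive enzyme may obstruct backup repair.
2. Run neutral comets on every line before treatment, at washout and at 24 hours, matching the dose used for foci.
3. Judge repair by 24-hour tail moment above vehicle, over at least three independent experiments.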